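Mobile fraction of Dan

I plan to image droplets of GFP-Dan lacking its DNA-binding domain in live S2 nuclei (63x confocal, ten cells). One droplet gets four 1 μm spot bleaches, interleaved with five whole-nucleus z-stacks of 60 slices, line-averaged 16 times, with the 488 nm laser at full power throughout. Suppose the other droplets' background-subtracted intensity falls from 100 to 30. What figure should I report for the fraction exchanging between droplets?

You should not report an exchanging fraction from this experiment. The tempting figure is 70%, but your imaging could produce that loss even if no protein moved between droplets.

Loss of fluorescence at a distance measures exchange only if the other droplets are not appreciably bleached themselves. Five stacks of 60 slices with 16-fold averaging amount to 4,800 scans at full laser power. A confocal pinhole rejects out-of-focus emission, but the excitation light still passes through the nucleus above and below each slice. An average loss of only about 0.025% per scan would take the signal from 100 to 30, which is entirely plausible for GFP under these conditions. Stray light from the spot bleaches could add to this. Background subtraction corrects neither effect, and averaging ten cells just repeats the bias.

Reduce the imaging laser to the lowest usable power, take far fewer slices with little or no averaging, and reserve full power for the bleach spot. Image control nuclei identically without spot bleaching, and divide your fractional remaining signal by theirs. If controls retained 90% and bleached nuclei 45%, for example, the corrected loss would be 50%. Run the full protocol on fixed cells as well to check for stray bleaching.

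Finally, continue the bleach cycles until the corrected curve levels off. That plateau estimates the exchanging fraction, whereas the loss after just four pulses may only give a lower bound.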